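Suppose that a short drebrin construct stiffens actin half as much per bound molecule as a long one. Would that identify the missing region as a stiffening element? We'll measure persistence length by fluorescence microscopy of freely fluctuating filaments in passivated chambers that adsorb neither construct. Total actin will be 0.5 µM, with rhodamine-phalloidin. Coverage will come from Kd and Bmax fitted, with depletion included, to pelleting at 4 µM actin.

Protein loss to the glass would be the usual objection, but your chambers exclude it. That leaves the step where binding in a concentrated sample stands in for binding in a dilute one. Such fitted constants are local descriptions, and can fail unevenly among related proteins.

Some myosin-binding protein C constructs may bind dilute actin at only half the expected level while others stay on prediction. This is little studied and unexplained, so it's merely a suspicion for drebrin. But a similar deficit in your short construct would make sparse decoration look like weak stiffening.

To make your claim, measure coverage for both constructs under the imaging conditions, because including depletion doesn't test whether the constants transfer. Pellet 400 µl at 0.5 µM actin, with matching rhodamine-phalloidin, buffer and temperature, at every drebrin concentration you'll image. Credit the missing region only if stiffness still differs at equal measured coverage.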